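One stimulus can have several effects, each beginning at a different strength.

Stimulate the input to an auditory brain slice, and network bursts often appear before most directly connected cells fire, probably because a few excitable cells set them off. Mapping at low current therefore misses real targets.

Treat malaria parasites with enough KAE609 to stop growth, and detergent may still fail to release some cytosolic proteins that a higher dose frees. The reason is unknown, but in both cases an early effect makes an insufficient input look ample.

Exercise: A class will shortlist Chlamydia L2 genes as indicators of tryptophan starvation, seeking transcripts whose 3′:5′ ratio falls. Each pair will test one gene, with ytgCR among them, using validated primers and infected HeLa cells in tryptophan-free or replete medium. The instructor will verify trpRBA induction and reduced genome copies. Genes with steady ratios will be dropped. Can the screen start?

Solution: Candidates face elimination at a strength verified only on other effects, so any that need more will fail. The instructor's checks correspond to the bursts and growth arrest, and the discarded genes to the missed cells and proteins.

Revise it first. Withdrawal can pass both checks without lowering the ytgCR ratio, although indolmycin and interferon-gamma do lower it. Add 120 µM indolmycin in tryptophan-free medium at 8–28 hours after infection, retaining vehicle and replete controls. Some genes may still not respond, but drop none until the positive control for polarity, ytgD:ytgA, falls relative to replete cultures.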